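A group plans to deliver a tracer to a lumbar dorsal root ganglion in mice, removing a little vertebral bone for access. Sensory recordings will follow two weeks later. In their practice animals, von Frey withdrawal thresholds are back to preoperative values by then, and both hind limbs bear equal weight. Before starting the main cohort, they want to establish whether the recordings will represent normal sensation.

Declaring these mice normal could mistake a recovered threshold for a recovered response. Each force evokes a reaction of some intensity, but threshold testing locates only where withdrawal begins. Deep surgery may leave that point unchanged while amplifying reactions to stronger forces, which is hyperalgesia. Weight bearing does not probe those forces either.

We therefore need the upper part of the curve. Test both hind paws before surgery and at the endpoint, applying ascending filaments five times each, at least five seconds apart. Continue well past threshold. The rat range of about 0.008 to 100 g needs scaling down for mice, so note any force that passively lifts the paw.

Because a yes-or-no record saturates, grade each response: 0 for nothing, 1 for slight contraction, 2 for withdrawal, 3 for moving away and 4 for licking or biting. Call the mean at each force S(F). Threshold is the linearly interpolated force at which S reaches 1.2.

To isolate reactions to already painful forces, calculate

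A = ∫ max(S(F) − 1.2, 0) dF,

from that paw's preoperative threshold to the strongest filament. Fix the limits and force scale across sessions, or previously innocuous forces could enter the area.

Subtracting each paw's starting reactivity gives

H = max(endpoint A − preoperative A, 0).

Flooring turns even random variation into a positive mean, so inspect signed differences and test age-matched naive mice on the same schedule. Compare operated-side H with naive H using a rank test, reporting threshold and weight bearing separately. Nerve-ligated positive controls should score high, and opposite paws should show no excess.

Claim recovery only if the confidence interval for the difference excludes a meaningful excess, judged from naive test-retest variability. If an excess remains, consider waiting four weeks. Collect naive recordings regardless.

The evidence is thin, comes from rats and is mixed across labs, so verify the effect in your mice. Spontaneous and wound pain remain unmeasured.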